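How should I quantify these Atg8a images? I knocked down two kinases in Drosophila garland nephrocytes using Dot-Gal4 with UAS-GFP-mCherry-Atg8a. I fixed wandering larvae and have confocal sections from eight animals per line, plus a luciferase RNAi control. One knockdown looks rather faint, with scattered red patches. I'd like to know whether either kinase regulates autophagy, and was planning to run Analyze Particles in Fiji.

Best answer: Measure whole-cell GFP and read a decrease as more autophagy. Your faint line may be the most active one.

Garland cells appear to destroy this reporter so quickly that large, scorable autophagosomes never show up. Blocking autophagy lets it accumulate, so particle counts could rank your lines backwards. The red patches may be aggregates of cleaved mCherry, so skip red-only area and color ratios too.

Outline cells in a consistent plane and record mean GFP minus background. Average the three brightest representative cells per larva, then divide by the mean of your luciferase animals. Values below one suggest increased autophagy. Use larvae as replicates.

Results differ between labs, so check the direction yourself: Tor RNAi should dim the cells and Atg5 RNAi should brighten them. Image these alongside your lines with identical, unsaturated settings, matching driver, temperature and UAS transgene number.

Reduced synthesis or altered cell size could also explain faintness. Check that plain GFP stays unchanged, and confirm an important hit by electron microscopy.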